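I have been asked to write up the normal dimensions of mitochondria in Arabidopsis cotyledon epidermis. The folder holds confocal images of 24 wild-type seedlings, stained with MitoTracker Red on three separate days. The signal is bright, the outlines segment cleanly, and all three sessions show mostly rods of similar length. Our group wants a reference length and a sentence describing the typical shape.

Arabidopsis mitochondria stained with MitoTracker Red can look larger and more elongated than those marked by a fluorescent protein. All three sessions would share that bias, so their agreement cannot establish a normal length.

The reference value therefore has to come from unstained plants stably expressing a mitochondrial reporter. Evidence for the dye effect is limited, with no settled cause, size or safe dose, so I also need to measure it under our conditions.

1. I will measure the baseline in an unstained matrix-GFP line. Reporters can disturb shape too, so I will confirm it with an outer membrane marker.
2. I will divide more matrix-GFP seedlings into stained and mock-stained groups, matching solvent, incubation, rinses and time under the coverslip.
3. I will keep cell layer and light history constant, since a few hours of high light can lengthen epidermal mitochondria while mesophyll ones stay round.
4. I will segment both groups identically in the GFP channel, take each seedling's median length, and average the medians within groups. Percentage bias is 100 × (stained / mock − 1), and resampling seedlings will give its confidence interval. A positive bias suggests that staining lengthens the organelles themselves.
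5. I will overlay the channels in stained cells. Larger red outlines would suggest a labeling or imaging artifact. Matching outlines would not clear the dye, because real elongation shows in both.
6. If there is bias, I will cut concentration and staining time and retest, accepting the protocol only when the interval excludes differences that would change our description.
7. I will check unexpected shapes by electron microscopy of undyed tissue, remembering that thin sections underestimate length.

For now, I can report only lengths of stained mitochondria, which may exceed native lengths. I cannot yet call rods the normal shape.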